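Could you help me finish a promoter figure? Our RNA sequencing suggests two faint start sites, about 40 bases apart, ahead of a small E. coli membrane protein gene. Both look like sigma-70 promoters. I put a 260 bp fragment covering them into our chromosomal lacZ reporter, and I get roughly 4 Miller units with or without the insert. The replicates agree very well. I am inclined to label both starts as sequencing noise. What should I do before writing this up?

Calling them noise now could discard two real promoters. Your insert may have lowered the reporter's background, with its own transcription making up the difference. Close replicates cannot rule that out, so for now write "indistinguishable from the no-insert control; weak activity unresolved."

Use your start sites to locate both −10 elements, and inspect the opposite strand too. Change the thymine at −7 to adenine in the first, in the second, and in both. Keep all 260 bp, the junctions and any regulator sites. The double mutant is your zero. Neither single mutant will serve, because the surviving promoter may strengthen once its neighbor stops interfering.

Run those three strains, the intact fusion and the empty reporter together in the same host and medium. Plot intact minus double mutant, combining the standard errors from independent cultures in quadrature.

If the double mutant is consistently lower, the fragment is active. Then look for correctly sized, possibly faint, in vitro transcripts that the mutations abolish. Otherwise, report no activity detected from these two elements under your conditions.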